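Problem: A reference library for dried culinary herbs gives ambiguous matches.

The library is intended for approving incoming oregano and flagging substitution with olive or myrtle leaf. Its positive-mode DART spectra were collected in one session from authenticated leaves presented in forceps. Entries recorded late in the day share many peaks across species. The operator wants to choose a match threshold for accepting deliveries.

Likely cause: Even whole leaves can singe and crumble in the gas. Their debris stays in the inlet and adds ions to subsequent entries. No threshold can repair mixed references.

Check: Acquire with no sample present and examine the interface. Persistent herb ions or visible specks point to carryover.

Remedy: Clean the inlet and rebuild the library with the leaves contained in paper, which traps fragments but transmits desorbed compounds. Using gloves, fold a 7 cm qualitative filter disc in half and in half again. Tuck 10 mg of leaf into the cone's apex and clamp it without adhesive. Position the apex on the gas axis against a height stop, with the holder outside the stream and a 3 cm source-to-inlet gap. Initially use helium at 3 L/min and 350 °C, a 50 V grid and a 30-second exposure. Record empty cones at the outset and between species.

Before setting the threshold: Measure independent known samples in the same way. Experience with this enclosure across instruments is limited and small peaks may fade, so confirm that your weakest marker exceeds three times the noise in triplicate.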